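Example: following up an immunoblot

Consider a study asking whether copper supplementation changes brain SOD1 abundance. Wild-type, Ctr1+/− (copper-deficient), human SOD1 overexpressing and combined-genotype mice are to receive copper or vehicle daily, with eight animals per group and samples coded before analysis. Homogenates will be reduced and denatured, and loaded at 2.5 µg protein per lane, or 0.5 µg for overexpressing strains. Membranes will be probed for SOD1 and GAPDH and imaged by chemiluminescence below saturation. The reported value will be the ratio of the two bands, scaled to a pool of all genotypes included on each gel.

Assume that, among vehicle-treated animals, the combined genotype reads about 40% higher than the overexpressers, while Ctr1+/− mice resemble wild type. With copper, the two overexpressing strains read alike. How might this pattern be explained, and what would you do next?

A ratio can rise because its denominator falls, so consider GAPDH first. It would have to drop by about 30% specifically in the combined genotype and recover with copper. Both strains being compared overexpress SOD1, and copper deficiency alone leaves the ratio unchanged, so this is an unlikely explanation. They also share the same loading and detection conditions.

A change in SOD1 fits more naturally. Each subunit needs copper, and a reduced supply may suffice for normal expression yet fall short when demand is several times greater. Copper-poor SOD1 could then accumulate in poorly cleared forms, or low activity could prompt more synthesis. A denaturing blot counts active and inactive protein alike.

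The best reading is that copper shortage raises SOD1 abundance in overexpressing mice, probably as undermetallated enzyme, and supplementation removes the difference. Next, measure SOD1 activity per unit SOD1 protein, its bound copper, its soluble and insoluble pools, and its mRNA. Low copper content and specific activity, both restored by treatment, would support this explanation, while mRNA and solubility would help distinguish production from retention.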